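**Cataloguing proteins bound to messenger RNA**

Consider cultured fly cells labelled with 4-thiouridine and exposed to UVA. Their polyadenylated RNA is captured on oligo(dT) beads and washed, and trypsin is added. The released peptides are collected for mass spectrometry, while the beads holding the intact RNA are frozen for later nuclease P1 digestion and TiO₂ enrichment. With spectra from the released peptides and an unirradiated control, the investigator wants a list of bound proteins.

These spectra arise from peptides that trypsin frees on either side of a crosslink. The linked peptide itself stays with the RNA. Once that material undergoes P1 digestion and TiO₂ enrichment, its search will need the nucleotide diphosphate (+385.9916 Da), which can outnumber the expected monophosphate (+306.0253 Da).

Only the released fraction was measured here, so neither adduct is needed. Run a standard tryptic search, control peptide and protein false discovery rates at 1%, and report proteins reproducibly enriched over the unirradiated control.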